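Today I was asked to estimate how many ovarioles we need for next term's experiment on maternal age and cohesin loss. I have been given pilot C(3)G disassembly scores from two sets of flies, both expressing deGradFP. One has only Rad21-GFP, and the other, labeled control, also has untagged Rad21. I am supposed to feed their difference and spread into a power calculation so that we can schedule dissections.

I notice that both groups lose installed Rad21. That can destabilize the complex even when one wild-type allele normally suffices, so I will relabel the control as partial loss. If it hides half the shift, I would budget about four times too many ovarioles for detecting depletion, since sample size scales with 1/shift².

I need pilot scores from genotype-matched siblings lacking the degrader, and I will calculate power against those. Because laboratories disagree about this heterozygote effect, I will also check our supposed controls against their own degrader-free sisters.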